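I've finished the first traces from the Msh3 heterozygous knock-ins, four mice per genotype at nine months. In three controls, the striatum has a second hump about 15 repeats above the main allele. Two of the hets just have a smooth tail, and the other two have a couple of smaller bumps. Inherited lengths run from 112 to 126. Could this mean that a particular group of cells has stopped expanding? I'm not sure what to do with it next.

It could, but my best bet is that the same cells are expanding more slowly. Assuming these are Htt CAG knock-ins, the control hump probably consists largely of medium spiny neurons, while the main peak holds more stable cells, including glia. Expansion is sensitive to Msh3 dose, so slowing it would pull that hump back towards the main allele and leave a tail. Bulk traces can't distinguish that from a subset stopping.

I wouldn't interpret the small bumps yet. With repeats this long, they can change position and height between PCRs even with about 10,000 genomes per reaction, possibly because few of the long templates actually amplify. I'd go in this order:

- Run at least three independent PCRs from each of the eight striata, with equal input, around 50 to 100 ng, and the main peak on scale. Reinjecting one product only tests the instrument. Real bumps should recur at about the same positions, so record how many reactions show each and how much its position and height vary. If they move, try about threefold more template, and if they still move, report only the averaged distribution.
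- Align each trace to that mouse's inherited length, ideally from an early tail or ear sample. Calculate an expansion index with one threshold throughout, say 5% of the main peak, plus the fraction of signal beyond ten added repeats.
- Average those values across replicates and plot them against inherited length, one point per mouse. Longer alleles expand faster, so 112 to 126 could matter if the hets happen to be shorter.
- Look at the fourth control. A short inherited allele, weak trace or cortex in the dissection could explain a missing hump. Keep it in unless you find a technical fault.

If the hets show less expansion at comparable inherited lengths, you have preliminary evidence that the Msh3 allele reduces it. Liver from the same animals is a cheap second test, since it also expands strongly.

To separate slowing from stopping, compare length-matched mice at, say, three, six and nine months. A tail that keeps advancing shows continued expansion. To ask whether a particular population has stalled, size the repeat in sorted medium spiny neuron nuclei at two ages. NeuN sorting is a reasonable first approximation, because most striatal neurons are of that type. Keep any remaining striatum frozen and unextracted for this.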